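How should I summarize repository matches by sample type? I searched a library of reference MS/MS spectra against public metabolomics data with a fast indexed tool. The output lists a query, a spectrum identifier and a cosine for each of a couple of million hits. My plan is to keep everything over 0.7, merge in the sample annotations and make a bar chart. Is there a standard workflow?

Your plan needs one major addition, which is to rescore every hit against its raw spectrum. An index compares reduced spectra, so its cosine only nominates candidates. When a few shared fragments dominate, the overcount can reach an order of magnitude, far beyond what spot checks can fix.

Resolve the identifiers and put unavailable scans aside. Using full peak lists and consistent intensity scaling, pair each peak at most once (within 0.02 Da for high-resolution data). Sum the products of paired intensities and divide by √(Σa² × Σb²), taken over all intensities in the two spectra. Keep scores above 0.7 with at least three paired ions, inspecting marginal and two-ion cases.

Your own loss is hard to predict, so record it per query. Check established libraries for isomers or other structures that also match your queries. Only then make the chart, specifying spectra or samples and labeling the matches putative.

If you think your tool already scores raw spectra, recompute a random subset. If the scores agree, you can skip the full rescoring.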